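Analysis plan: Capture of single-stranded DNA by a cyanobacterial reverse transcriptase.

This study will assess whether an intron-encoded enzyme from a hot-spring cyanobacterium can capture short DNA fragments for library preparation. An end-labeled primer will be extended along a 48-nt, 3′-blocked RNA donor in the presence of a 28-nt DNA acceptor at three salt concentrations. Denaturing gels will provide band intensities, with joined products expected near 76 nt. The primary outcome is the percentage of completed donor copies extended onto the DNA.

Longer cDNAs can arise through acceptor switching, jumps to a blocked donor's end or interior, or free primer initiating at template ends. Even 76-nt products may therefore lack acceptor. We will sequence every longer region using acceptor-independent amplification and report 100 × Σ(I × a) / [U + Σ(I × c)]. Here I is regional intensity, U is completed, unswitched signal, c is the fraction of reads with properly primed, complete donor copies, and a is the fraction of all reads where such copies continue into acceptor. No-acceptor reactions will provide a rough check on this unvalidated weighting.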